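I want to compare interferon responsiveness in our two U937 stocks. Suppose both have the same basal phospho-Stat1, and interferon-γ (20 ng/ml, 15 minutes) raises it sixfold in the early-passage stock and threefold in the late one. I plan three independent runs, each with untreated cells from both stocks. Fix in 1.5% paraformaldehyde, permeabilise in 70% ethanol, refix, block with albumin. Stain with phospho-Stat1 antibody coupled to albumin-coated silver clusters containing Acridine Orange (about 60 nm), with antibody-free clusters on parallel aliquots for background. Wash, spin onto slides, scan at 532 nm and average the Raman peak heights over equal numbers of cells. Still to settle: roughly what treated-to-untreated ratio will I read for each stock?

Averaged Raman peak height should scale with the number of bound clusters, and so approximately with accessible phospho-Stat1. Subtracting the antibody-free signal matters, because any constant background pulls a ratio towards one.

The clusters are much larger than antibodies, so could they miss phospho-Stat1 that has entered the nucleus? Ethanol extracts membrane lipids and opens up the cell, although a 60 nm probe will probably still reach only part of the target. Missing a similar fraction in every sample lowers the peaks but cancels in the ratio. Poorer access to the nuclear pool would trim the stimulated signal in both stocks. Erasing their twofold difference would require much worse access in the early stock, or saturated labelling, and nothing here suggests either. Both get the same stimulus and processing, and both start from the same basal level.

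After background subtraction, I expect treated-to-untreated ratios of roughly 6 for the early-passage stock and 3 for the late one, perhaps a little lower, with the early stock clearly more responsive.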